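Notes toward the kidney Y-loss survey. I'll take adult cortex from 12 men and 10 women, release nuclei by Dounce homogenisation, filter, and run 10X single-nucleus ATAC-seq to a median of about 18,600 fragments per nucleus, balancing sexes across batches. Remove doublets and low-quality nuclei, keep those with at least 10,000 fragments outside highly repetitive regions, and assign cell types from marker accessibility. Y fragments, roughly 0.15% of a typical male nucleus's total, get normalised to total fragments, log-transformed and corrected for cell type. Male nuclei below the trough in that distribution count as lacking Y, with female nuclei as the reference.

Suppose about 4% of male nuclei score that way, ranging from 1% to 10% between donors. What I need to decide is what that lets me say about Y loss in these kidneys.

The call rests on missing fragments in sparse data, so what counts is how many Y fragments my shallowest nuclei should contain. At 0.15%, I expect 15 at the 10,000-fragment cutoff and about 28 at the median. With Poisson sampling around 15, the chance of seeing none is roughly 3 in 10 million, and of seeing three or fewer roughly 2 in 10,000. Real counts vary more than that, but even this worst-depth tail would need to be about 200 times larger to explain 4%. Most nuclei are deeper, and cell-type differences are corrected, so chance dropout is too rare to change the reading. The female nuclei show where a true absence of Y falls, including stray mapped reads.

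I can say that these kidneys carry mosaic Y loss, affecting about 4% of the male cortical nuclei analysed and ranging from about 1% to 10% between men. I'll report each donor's fraction with a confidence interval, then break it down by cell type, treating donors as the replicates.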